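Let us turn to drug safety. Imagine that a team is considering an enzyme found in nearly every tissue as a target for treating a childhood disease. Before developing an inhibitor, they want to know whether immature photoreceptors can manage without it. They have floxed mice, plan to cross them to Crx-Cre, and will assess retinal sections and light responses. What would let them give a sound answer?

Their biggest decision is which mouse to order, because two lines go by that name. One carries a 12-kb construct, recombines in pigment epithelium as well as photoreceptors, and appears to act in the brain. The other carries a 219-kb bacterial artificial chromosome, or BAC, and recombines in neural retina with none detectable in pigment epithelium.

Consider what happens in mice lacking the chaperone HSP90α throughout the body. Remove HSP90β with the 12-kb line, and you get small animals, crooked teeth and whorls among the photoreceptor nuclei. Remove it with the BAC line, and you get normal growth and grossly intact early layers, although most photoreceptors never make outer segments.

Why the difference? Deletion outside the neural retina probably explains the body size and teeth. It might explain the whorls, but so might earlier, broader or more complete deletion within the retina. Does our team need that resolved? No. Either way, damage obtained with the 12-kb line cannot simply be charged to photoreceptors. The contrast is established for HSP90 and not for their enzyme, but the pigment epithelium is likely to need that enzyme, which is reason enough to choose.

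So first, they should obtain BAC-Crx-Cre and verify the construct. Second, if the enzyme has a paralog, they should not accept a healthy single knockout as proof of driver specificity, since backup activity can hide stray deletion. Third, they should stain sections to see the protein disappear from photoreceptors. A whole-retina blot can miss this because the inner retina contributes protein. Fourth, they should look early. In the BAC HSP90 double knockout, day 9 after birth reveals the developmental failure, while by day 17 only a few rows of nuclei survive.

Our advice, then, is to base the safety assessment on BAC-Crx-Cre mice whose young retinas show the enzyme missing from photoreceptors.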